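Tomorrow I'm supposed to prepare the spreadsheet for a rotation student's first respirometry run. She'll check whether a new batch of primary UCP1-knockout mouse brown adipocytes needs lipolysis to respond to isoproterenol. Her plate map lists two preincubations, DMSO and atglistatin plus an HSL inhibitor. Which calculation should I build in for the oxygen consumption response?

I'd want two baseline columns if she were using thapsigargin, because it drives up resting respiration in these cells and makes an intact peak look like a weakened response. Her compounds block ATGL and HSL, however, and the loss they cause is real. It also appears when lipases are inhibited after stimulation. She can preincubate as usual and expect most of the response to go. I'll build in stimulated peak minus pre-isoproterenol rate, and compare that with the DMSO wells.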